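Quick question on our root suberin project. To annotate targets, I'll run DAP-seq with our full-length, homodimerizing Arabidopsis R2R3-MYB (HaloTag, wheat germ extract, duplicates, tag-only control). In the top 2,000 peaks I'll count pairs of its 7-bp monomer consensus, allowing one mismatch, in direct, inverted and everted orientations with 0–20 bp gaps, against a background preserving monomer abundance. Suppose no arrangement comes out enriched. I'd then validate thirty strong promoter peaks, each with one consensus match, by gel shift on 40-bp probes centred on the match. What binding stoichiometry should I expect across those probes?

The tempting inference is that one match and no preferred pairing mean one protein per probe, so it is worth asking what your search could exclude. With 2,000 peaks and a background preserving monomer abundance, a common, rigid arrangement of two good sites should stand out. Its absence would count against that architecture. Duplicates and the tag-only control also make it unlikely that junk peaks have buried the signal.

Could the protein simply have failed to dimerize? HaloTag might interfere, and a weak dimer could dissociate at low concentration. But you are using the full-length protein in a plant extract, and nothing you describe suggests a damaged interface. An R2R3 domain can recognise a site by itself, so single motifs are expected whether or not a partner is attached.

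What remains is that your search counts recognisable sequences, whereas stoichiometry counts subunits. Once one subunit is anchored, its partner is held near the DNA at high local concentration. It can ride along unbound, contact the backbone, or use a site with two or three mismatches that your search would never score. Your probes leave 16 or 17 bases on each side, enough for such a contact across gaps of up to about ten bases. Choosing strong peaks may even favour helpful flanks. Those flanks differ among the thirty probes, so dimer stability can differ despite every probe having exactly one match.

I would expect two proteins per DNA on many, probably most, of the probes, with monomer complexes or both bands on others, especially at low protein concentration. I am only moderately confident of that balance, because the dimerization affinity is unknown, but confident that the negative search does not justify predicting uniform monomer binding. Run the shifts as titrations, and on a few representative probes mix two differently sized versions of the protein, preferably co-translated. An intermediate band would reveal two subunits in a complex that you might otherwise have annotated as a monomer.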